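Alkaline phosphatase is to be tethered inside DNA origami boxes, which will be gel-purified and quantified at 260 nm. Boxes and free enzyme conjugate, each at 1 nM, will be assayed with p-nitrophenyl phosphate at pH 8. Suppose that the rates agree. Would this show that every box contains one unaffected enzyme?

Here the packaging is counted, while the contents do the work. Whenever that is so, loading and catalytic speed merge into one number. Half the boxes holding enzyme at double speed would also give agreement, so declaring them full could overstate the yield.

Such a change is only a possibility for phosphatase, but horseradish peroxidase gives reason to look. Its results differ among labs, for untested reasons. Open tubes of unknown occupancy can deliver a fifth of the free rate or less at pH 5, depending on substrate, while well-loaded closed cages can approach tenfold higher turnover with ABTS at pH 7.5.

Agreement would therefore establish equal activity per box under these conditions alone. Before setting amounts for further work, measure the ratio of box to conjugate activity, per mole, in the intended buffer and substrate. Use initial slopes from independent loadings, with non-capturing boxes added to the reference, and divide the desired free-enzyme concentration by that ratio.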